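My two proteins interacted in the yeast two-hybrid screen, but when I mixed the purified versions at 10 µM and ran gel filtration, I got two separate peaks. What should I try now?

My best bet is a weak or fast-dissociating complex that falls apart as the column dilutes it. Rerun at 50 to 100 µM each on a small analytical column, with 100 to 150 mM NaCl, and compare fractions by SDS-PAGE against each protein alone. If that fails and you suspect oppositely charged binding patches, which salt screens, try about 5 mM NaCl, provided both stay soluble, and confirm any complex off the column.

The more decisive test is an equilibrium measurement. Try ITC with about 30 µM in the cell and 300 µM in the syringe, in matched buffer, or MST if protein is scarce.

If that is negative, check that your constructs match the screen's boundaries and are folded, and remove any tags that could obstruct binding. Yeast may also have supplied a modification or bridging partner, which co-IP from eukaryotic cells could preserve. Before investing more, exclude a false positive with empty-vector controls and a bait and prey swap.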